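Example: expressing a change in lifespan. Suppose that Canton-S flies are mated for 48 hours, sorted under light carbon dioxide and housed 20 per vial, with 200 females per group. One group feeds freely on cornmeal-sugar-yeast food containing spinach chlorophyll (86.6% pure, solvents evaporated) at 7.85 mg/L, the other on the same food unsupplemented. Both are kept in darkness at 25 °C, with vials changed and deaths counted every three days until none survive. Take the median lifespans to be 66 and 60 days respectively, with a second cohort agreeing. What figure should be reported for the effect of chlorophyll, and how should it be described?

Let's put the two medians on the board, 66 days with chlorophyll and 60 without. The difference is six days, and dividing by the control value gives us 10%. Before we attach words to that, we should ask whether anything makes it misleading.

Could the flies dislike the supplemented food, eat less and live longer through dietary restriction? At 7.85 mg/L and 86.6% purity, we have about 6.8 mg/L of chlorophyll, roughly 8 micromolar, in food that typically holds tens of grams of sugar and yeast per litre. Nutrient dilution is negligible, and the solvents have been evaporated. To gain six days through restriction, we would probably need a substantial, sustained fall in intake, so chlorophyll or a trace impurity would have to be a strong deterrent at a few parts per million. Nothing here suggests that. Measuring intake would be useful in a study of mechanism, but it would not alter the survival difference.

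We should also look at the time resolution. Deaths are counted every three days, so our six days span two counting intervals, and the underlying gap could be a couple of days smaller or larger. Both groups share the schedule, however, and rounding alone cannot open a two-interval gap between equal medians. With 200 females per group and a second cohort agreeing, this is only a reason to avoid decimal places.

So we report an increase in median lifespan of about 10%. We would write that food supplemented with spinach chlorophyll at 7.85 mg/L extended the median lifespan of mated Canton-S females from 60 to 66 days, under free feeding in darkness at 25 °C, and that a second cohort confirmed the effect.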